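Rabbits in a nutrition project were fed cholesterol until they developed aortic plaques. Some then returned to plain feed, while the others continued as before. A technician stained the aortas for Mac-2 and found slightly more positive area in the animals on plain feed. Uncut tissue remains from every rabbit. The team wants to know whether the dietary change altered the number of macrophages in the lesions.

Question 1. The usual approach equates Mac-2 area with macrophage content. Why does that fail here?

Answer. Mac-2 recognizes galectin-3, which only some plaque macrophages express. Their share shrinks as lesions progress and grows after cholesterol withdrawal. Rabbits still eating cholesterol are therefore undercounted most, and a real decrease on plain feed can look like an increase.

Question 2. What should the technician do with the remaining tissue?

Answer. She should measure total macrophages with RAM11, the broad marker for rabbits, and co-stain for galectin-3 and nuclei. After counting whole plaques in three to five sections per animal, she should report the RAM11 total and, separately, f = double-positive cells / all RAM11-positive cells.

Question 3. Suppose the plain-feed-to-cholesterol Mac-2 ratio is 1.2, with f at 0.9 on plain feed and 0.45 on cholesterol. What should RAM11 show?

Answer. It should show a ratio near 1.2 × 0.45/0.9 = 0.6, meaning fewer macrophages on plain feed. This calculation mixes areas with counts, so it is only a cross-check, and f must come from these same rabbits.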